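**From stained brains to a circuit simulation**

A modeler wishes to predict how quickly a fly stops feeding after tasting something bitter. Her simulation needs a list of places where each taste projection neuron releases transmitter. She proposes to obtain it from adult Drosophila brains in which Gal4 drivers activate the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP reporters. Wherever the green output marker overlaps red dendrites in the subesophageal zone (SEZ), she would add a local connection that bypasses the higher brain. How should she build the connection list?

Green staining arises wherever the tagged protein accumulates, whichever cell made it. With this stock, the adult SEZ stains under different taste projection neuron drivers, whether their neurons have dendrites or terminals there. Unintended reporter expression is the favored, unproven explanation. Converting every overlap into a connection could thus give the model shortcuts that the fly lacks, distorting its predicted timing.

Before adding these connections, cross the stock to flies without Gal4. Stain and image several progeny beside the experimental brains, keeping reporter dosage and settings equal. Retain only signal clearly above the control range at each location.

Retained signal is still only a candidate, even when controls are blank. First try a third-color membrane label, preferably in single-cell clones, to see whether spots follow the dendrite in individual optical sections. Then require an independent release-site marker, such as tagged Bruchpilot-short with its own driverless control, on those branches.

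Build the initial model from dendritic input regions and strongly labeled, traced axons in the higher brain. Add a dendritic output only when it passes both tests.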